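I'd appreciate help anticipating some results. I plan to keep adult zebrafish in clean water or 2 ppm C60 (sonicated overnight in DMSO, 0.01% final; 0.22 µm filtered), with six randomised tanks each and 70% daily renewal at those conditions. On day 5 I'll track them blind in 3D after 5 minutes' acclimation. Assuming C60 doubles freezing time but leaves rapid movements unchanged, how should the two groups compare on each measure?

The tracker sees only displacement, so I first ask what else could keep a fish still. Transfer stress can, and five minutes won't remove it, but both groups share it. DMSO is the unshared candidate. If C60 did nothing, could the solvent double freezing? At 0.01%, it is roughly ten to a hundred times below the levels at which behavioural effects usually become a concern, and renewal at the same concentration won't build it up. I would expect inert C60 to give two similar groups. Adding matching DMSO to the controls is tidy, but its absence is unlikely to explain a doubling.

Could something hide the signal? Reaching 2 ppm with 0.01% solvent implies a 20 mg/mL stock, far above C60's solubility in DMSO. It will be a suspension, and the filter could retain much of it. That matters for naming the dose or interpreting a null result, so I would measure C60 after filtration and treat 2 ppm as nominal until then. Your assumption, though, is that the exposure does produce the effect.

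I also wonder whether extra freezing must crowd out rapid movement. That would require freezing to fill much of the recording. A rise from, say, 10% to 20% can come entirely out of ordinary cruising.

On your assumption, I expect the C60 tanks to show about twice the control freezing time and about the same rapid movement, expressed over the whole recording. Distance travelled and mean speed may fall modestly because the fish spend longer still.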